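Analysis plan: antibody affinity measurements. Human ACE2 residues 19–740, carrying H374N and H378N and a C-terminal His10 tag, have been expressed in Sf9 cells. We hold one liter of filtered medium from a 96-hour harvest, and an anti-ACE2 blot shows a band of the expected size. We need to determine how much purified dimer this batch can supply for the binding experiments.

Nickel recovery can badly understate secretion when catalytically active, full-length ACE2 ectodomain trims away its own C-terminal tag during culture. This construct lacks two zinc-binding histidines and is inactive, so that concern does not apply, and no further mutation or chelator is needed.

We will purify on nickel as usual, washing with 20 mM imidazole and eluting with 300 mM. We will then pool the dimer peak from gel filtration, determine its concentration by absorbance at 280 nm, and report milligrams per liter. Low recovery will prompt ordinary checks of expression and resin binding.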